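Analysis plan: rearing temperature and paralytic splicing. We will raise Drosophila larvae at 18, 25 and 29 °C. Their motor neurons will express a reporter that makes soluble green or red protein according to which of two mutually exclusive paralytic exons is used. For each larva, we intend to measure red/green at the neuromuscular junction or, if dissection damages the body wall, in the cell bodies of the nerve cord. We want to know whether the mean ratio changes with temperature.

We will drop the cell body fallback. In larval motor neurons, reporters for mutually exclusive cacophony exons favor the dominant exon more strongly in terminals than in cell bodies. If paralytic reporters behave likewise, unequal dissection damage could pass for a temperature effect. Pooling would first require imaging both sites of one identified neuron type in a few larvae, with matched, unsaturated settings, and finding agreement within the precision we need. Instead, we will measure terminals at all three temperatures, label every value as a terminal ratio, and replace damaged preparations.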